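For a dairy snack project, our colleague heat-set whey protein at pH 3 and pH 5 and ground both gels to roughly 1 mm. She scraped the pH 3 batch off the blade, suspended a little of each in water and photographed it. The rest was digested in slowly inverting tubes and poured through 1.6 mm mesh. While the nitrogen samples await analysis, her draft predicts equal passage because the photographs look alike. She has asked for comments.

Having to scrape the pH 3 gel off the blade is the clue. That mince is sticky, and its clumps can outlast slow inversion and sit on a mesh that equally fine pH 5 mince clears completely. Her photographs show fragments in water before digestion, so they may understate what reached the mesh.

She should repeat the run with an extra tube per sampling time, tip it gently into a wide dish and photograph the digest straight away, undiluted. Rocking the dish slightly reveals which fragments are attached. Each attached group gets one outline, with watershed splitting disabled, and a diameter of 2√(area/π). The number to compare with retention is the proportion of total area in objects exceeding 1.6 mm.

Next she should disperse that sample and photograph it again. A fall in area-weighted median diameter beyond replicate scatter, and beyond that of the nonsticky gel, supports clumping.

Direct evidence on clump sizes is lacking, so she should also check whether the retained material separates into pieces smaller than the mesh.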